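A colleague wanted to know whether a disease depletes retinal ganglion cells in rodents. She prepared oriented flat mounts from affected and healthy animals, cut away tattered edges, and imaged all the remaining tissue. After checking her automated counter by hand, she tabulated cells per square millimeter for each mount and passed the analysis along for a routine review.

Dividing all cells by the mount's own area is the natural first choice, but it lets dissection decide which anatomy gets compared. The retinal edge has few ganglion cells, so removing it raises average density. If diseased tissue tears more readily, that rise can mask cell death. Validating the counter cannot catch this, and switching to totals penalizes the trimmed mounts.

She should reanalyze the images over one common region. First, she should express tissue positions as distance from the optic disc and angle from superior. She can then close the relief cuts by dropping their empty pixels from thin concentric rings and laying each ring out as a centered row, with its counts attached and any holes retained as missing data. After aligning every mask from both groups at the disc, she should calculate each animal's density within their intersection.

Her report should give both densities and acknowledge that the excluded periphery is untested. The usual size of this bias is not well established, so comparing the two analyses is her best check.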